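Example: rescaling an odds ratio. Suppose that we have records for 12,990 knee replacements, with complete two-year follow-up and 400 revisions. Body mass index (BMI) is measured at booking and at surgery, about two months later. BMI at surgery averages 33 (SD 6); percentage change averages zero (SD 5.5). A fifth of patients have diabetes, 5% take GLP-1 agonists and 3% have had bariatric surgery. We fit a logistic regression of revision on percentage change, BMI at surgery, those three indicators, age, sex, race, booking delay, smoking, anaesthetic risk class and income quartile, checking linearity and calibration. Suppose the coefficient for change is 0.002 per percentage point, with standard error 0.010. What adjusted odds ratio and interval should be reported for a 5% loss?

Let's put a 5% loss on the board as a change of −5. The log odds ratio is −5 × 0.002 = −0.010, and its standard error is 5 × 0.010 = 0.050.

Could correlation among BMI, change, diabetes and weight-loss treatments be hiding an effect? With 400 events and an SD of 5.5, a wholly uncorrelated predictor would have a standard error of roughly 1/(5.5 × √388), or 0.009. We have 0.010, so the inflation is only about a tenth, and our interval already includes it.

Now, who are we comparing? We hold BMI at surgery fixed, so a patient who fell from about 34.7 to 33 is set against one who stayed at 33. Their starting weights differ, and any benefit of being lighter at surgery belongs to the other coefficient. That governs our wording but leaves the rescaling intact. To compare patients who started alike, we would adjust for booking BMI instead.

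Exponentiating −0.010 ± 1.96 × 0.050, we report an adjusted odds ratio of 0.99 (95% CI 0.90 to 1.09) for two-year revision, for a 5% loss versus no change at the same BMI at surgery. We see no evidence of an association.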